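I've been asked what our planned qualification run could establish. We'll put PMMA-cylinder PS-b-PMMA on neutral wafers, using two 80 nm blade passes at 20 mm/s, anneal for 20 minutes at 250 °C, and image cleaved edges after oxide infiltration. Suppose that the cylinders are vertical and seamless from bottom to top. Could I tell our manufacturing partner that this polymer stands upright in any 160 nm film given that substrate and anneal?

The standard complaint, that surface images conceal the interior, doesn't apply because we'll be looking at cleaved edges.

I'm less comfortable about turning a result from a layered specimen into a property of the material. If ordering wins a race against interdiffusion, a temporary boundary can select the final structure and then vanish. A flawless end product can't tell me that its assembly was irrelevant.

Our temporary boundary would be at 80 nm, where the second pass meets a largely intact first coat. Each layer probably forms its own vertical cylinders, and the two sets then meet and fuse. That sequence is inferred, but the outcomes under these conditions are known: two coats give vertical PMMA cylinders, and one 160 nm coat gives random ones. My statement would be too generous. The partner might reasonably save a step by coating once, and lose the alignment.

All I could claim is that our two-pass process works. Identical coats can order differently from one thick coat, and neither a long anneal nor a missing seam rules that out. I'll add single coats of 80 and 160 nm, and record the stack's thickness after each pass. Pieces of all three will be quenched below the glass transition at roughly 5, 60, 300 and 1200 seconds and sectioned. If the stack follows the thin film and still differs from the thick one at the end, that will suggest kinetic trapping, and I'll write two 80 nm passes into the specification.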